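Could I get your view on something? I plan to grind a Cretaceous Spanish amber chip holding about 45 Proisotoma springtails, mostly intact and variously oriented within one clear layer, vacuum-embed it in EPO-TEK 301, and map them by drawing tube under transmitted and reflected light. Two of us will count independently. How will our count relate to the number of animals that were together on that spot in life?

Let's start with the clocks. A springtail roughly half a millimetre long sticks in fresh resin within seconds and is probably covered in minutes to hours. The surface stays tacky for roughly hours to days, while an exposed body this soft shrivels within hours and decays or is scavenged over days.

Could we be adding up separate trapping events, or corpses swept together? Successive flows usually leave boundaries, with animals on different planes. Sweeping should give us aligned bodies, fragments and debris. We have one clear layer of mostly intact, variously oriented animals, so both are unlikely. Passers-by could accumulate on one sticky surface, but at an illustrative one per hour we would need two days, and we would expect mixed taxa in mixed condition. To erase the group, most of our 45 would have to be such strays. Rapid capture of animals that commonly aggregate fits much better.

Now let's look at losses. A chip perhaps a centimetre across samples only part of a flow, while a living patch can span several centimetres and hold hundreds. A springtail jumps in milliseconds, far faster than resin creeps, so some probably escaped. Grinding away just 0.2 mm can also remove a whole body, so we should map before and between grinding steps. Overlaps might shift our two counts by a few animals, whereas escape and the chip's edges could cost us tens or more.

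So we should read about 45 as a minimum for a real group that was together in life, or within a short trapping interval. Agreement between the two counts tells us how well we counted the chip, but cannot tell us how much larger the group was. We can proceed as planned, noting any bodies cut by the edges as evidence that the cluster continued beyond them.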